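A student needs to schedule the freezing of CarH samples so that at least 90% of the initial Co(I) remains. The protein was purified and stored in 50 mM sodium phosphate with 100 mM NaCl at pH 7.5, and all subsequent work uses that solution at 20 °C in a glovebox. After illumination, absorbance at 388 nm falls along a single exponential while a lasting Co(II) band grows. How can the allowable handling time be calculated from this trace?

Let c be the Co(I) concentration. If each loss route is first order in Co(I), with other reactants effectively constant, their rate constants add to give one observed constant, k. Then dc/dt = −kc, and c(t) = c₀·exp(−kt). Because absorbance is linear in the concentrations of Co(I) and Co(II), the trace follows A(t) = A∞ + ΔA·exp(−kt).

This sum explains why a good fit cannot separate the protein's contribution from the solution's. That becomes a problem when a decay measured in Tris, which shortens the life of CarH-bound Co(I), is taken as the protein's own limit. This preparation has been in phosphate throughout, and the prediction concerns the very solution that was measured. The observed k is exactly the quantity needed, so no exchange or second buffer is required.

Fit the trace for A∞, ΔA and k. Setting exp(−kt) = 0.90 gives t = −ln(0.90)/k, or about 0.105/k. The student should freeze within that interval after illumination, which is about 15% of the half-life, and record the buffer, pH and temperature beside it.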